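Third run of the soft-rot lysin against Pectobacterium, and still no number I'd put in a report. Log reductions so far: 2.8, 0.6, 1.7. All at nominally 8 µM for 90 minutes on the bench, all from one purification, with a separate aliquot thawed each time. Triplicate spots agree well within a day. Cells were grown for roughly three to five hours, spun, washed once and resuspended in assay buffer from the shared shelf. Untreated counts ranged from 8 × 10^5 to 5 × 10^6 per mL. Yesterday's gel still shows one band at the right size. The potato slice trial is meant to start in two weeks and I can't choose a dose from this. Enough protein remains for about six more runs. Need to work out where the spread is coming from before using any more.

My best bet is the state of the cells. Three to five hours of growth can span early log to nearly stationary phase, and susceptibility to lysins often drops sharply over that range. The sixfold spread in starting counts also changes the enzyme available per cell. Tight triplicates point away from plating error.

Before using any protein, line up the three kills against growth time, untreated count and buffer bottle. If 0.6 came from the oldest or densest culture, that supports the idea, though three points won't prove it.

Then tighten these, in order of suspicion:

- Fix the cells. Dilute a fresh overnight 1:100, grow at 28 °C, harvest at OD600 0.4 to 0.5 and adjust to 10^6 per mL. Rehearse this without enzyme.
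- Make one private batch of buffer and check its pH at assay temperature, since a modest pH shift or a swap between Tris and HEPES may change killing. Wash twice, because leftover salt and divalent cations protect the outer membrane.
- Incubate in a block at 25 °C to remove bench temperature swings.
- Spin each thawed aliquot and measure the supernatant concentration. One band on a gel doesn't show that the protein is soluble or active.

Spend about two runs' worth on a single day's comparison, scaling down to 50 µL reactions if possible. Test one aliquot on three-hour and five-hour cells at matched density, and a second aliquot on the same three-hour cells, each with untreated controls. A gap between cultures implicates growth phase, while a gap between aliquots implicates storage. If neither differs, suspect density, buffer or temperature.

Use three more runs for independent cultures under the fixed protocol, at 2, 8 and 16 µM if the smaller volumes allow. Agreement within about half a log is reportable. If it still scatters, pool the remaining aliquots and take a dose range into the trial.

Start another purification now, since potato tissue may well need more than buffer does, and pilot a few slices first.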